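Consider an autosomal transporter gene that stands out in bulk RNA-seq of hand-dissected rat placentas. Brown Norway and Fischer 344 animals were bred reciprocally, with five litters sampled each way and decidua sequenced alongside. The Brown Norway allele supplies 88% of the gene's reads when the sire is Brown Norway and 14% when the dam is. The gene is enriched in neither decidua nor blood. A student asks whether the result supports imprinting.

Maternal cells in a placental sample can contribute only the mother's alleles. They consequently cast doubt on maternally biased genes, particularly those expressed in the thin maternal layer against invasive trophoblast, which a bulk decidual reference represents poorly.

This transporter favors the sire's allele in both crosses. Adhering maternal cells could weaken that preference but could never produce it, so the usual reading holds.

Subtract the Brown Norway share under paternal inheritance from its share under maternal inheritance: 0.14 − 0.88 = −0.74. Apply the routine adjustment by subtracting c × r, where r is the gene's ratio of decidual to placental expression and c is the slope of bias against r among biallelic genes. This can only make the score more negative. Then confirm that the effect is significant and repeats across litters, with a magnitude of at least 0.4.

If so, report paternally biased imprinted expression in placenta. The student does not need interface staining or embryo transfer to exclude a maternal source.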